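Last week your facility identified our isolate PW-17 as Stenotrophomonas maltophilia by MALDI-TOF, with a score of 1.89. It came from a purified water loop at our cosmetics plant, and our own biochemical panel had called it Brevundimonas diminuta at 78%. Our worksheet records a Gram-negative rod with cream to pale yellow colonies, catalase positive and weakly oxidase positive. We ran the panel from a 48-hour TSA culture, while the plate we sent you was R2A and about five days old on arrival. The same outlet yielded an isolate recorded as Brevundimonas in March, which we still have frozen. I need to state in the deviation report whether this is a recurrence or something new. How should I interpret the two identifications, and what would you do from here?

PW-17 is more likely Stenotrophomonas than Brevundimonas, but you can't yet call it new. If the March isolate was named with the same panel, it could be the same organism misidentified twice.

On the usual Bruker scale, 1.89 supports the genus but falls short of the 2.0 expected for species. If we tested directly from the five-day-old plate, its age could explain the low score, but would hardly cause confusion between such distant genera. Your 78% is weaker evidence, because unreactive water isolates often match B. diminuta largely on negative results. The weak oxidase may also have tipped it. S. maltophilia can read positive with one oxidase product and negative with another, and if your software takes a separately entered result, that entry alone can change the name. The colony color and oxidase don't settle it, as some S. maltophilia really are oxidase positive.

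I would revive the March isolate, grow it alongside PW-17 on TSA at 30°C for 24 to 48 hours, and check both for mixed colony types. Send us fresh plates and request formic acid and acetonitrile extraction with duplicate spots. Meanwhile, test both with your oxidase product and another manufacturer's, each at its specified reading time. If the second is negative, record both readings and recalculate the original profiles, changing only the oxidase entry. A high-probability S. maltophilia result would point to that step as the cause. DNase and esculin also make a useful cross-check, since S. maltophilia is usually positive for both and B. diminuta usually negative. Allow DNase 72 hours. If scores stay below 2.0, 16S sequencing will readily separate the genera.

If the isolates differ, report a different organism at the same outlet. If they match, report a probable recurrence and amend the March record as needed. Showing that they are the same strain would take typing, preferably whole genome sequencing.

For now, you could write: "PW-17 is presumptively identified as Stenotrophomonas sp. (MALDI-TOF best match S. maltophilia, score 1.89). Biochemical testing gave a discordant, low-confidence result (B. diminuta, 78%). Recurrence cannot be excluded pending comparison with the March isolate."

Either way, two recoveries from one outlet justify looking for biofilm and assessing affected batches now. Before sanitizing, sample the outlet before and after flushing, along with the loop return, and inspect the valve and any hose. Counts that fall sharply with flushing point to the outlet itself.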